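Soil respiration measurements are meant to track the decay of organic matter. Added sugar can lower soil-derived carbon dioxide while nitrogen release climbs, possibly because microbes change fuel but keep decomposing their old food.

Likewise, a lysosome inhibitor can abolish the standard senescence stain in cells that remain enlarged and otherwise look senescent, probably by disabling the enzyme being stained. Each treatment seems to interfere with the evidence itself.

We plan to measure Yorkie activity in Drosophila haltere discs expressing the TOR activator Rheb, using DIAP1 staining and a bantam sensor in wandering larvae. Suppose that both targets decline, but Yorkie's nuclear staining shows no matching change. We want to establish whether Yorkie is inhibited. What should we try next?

Again, a broad treatment is judged by outputs that it could alter directly. DIAP1 and bantam take the place of the gas and the stain. In wing discs, high TOR activity depresses both with no detectable decline in Yorkie activity. Halteres may behave alike, in which case better microscopy would only chase a nonexistent inhibition.

Measure fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, checking their response to Yorkie knockdown in halteres. Follow conflicts with chromatin immunoprecipitation at the enhancer, including IgG, unrelated-locus and knockdown controls. Claim inhibition only if transcription falls, ideally with occupancy. Nuclear staining cannot arbitrate, because in the wing pouch it increases under TOR inhibition even as Yorkie's binding and output decrease.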